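A reagent aimed at one group can react with others, and the products may pass for the intended one. Today's reading gave me an example. When an engineered cysteine is tied up in a disulfide, long incubation with maleimide dye labels the protein's amines instead. The probe still glows and responds in binding assays, so apparent success says little about where the chemistry happened.

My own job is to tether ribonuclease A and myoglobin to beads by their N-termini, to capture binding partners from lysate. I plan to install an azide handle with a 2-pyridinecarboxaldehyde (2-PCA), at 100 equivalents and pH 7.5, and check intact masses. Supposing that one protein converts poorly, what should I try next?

More reagent for longer is tempting, but that is how the dye goes astray. My azide corresponds to the dye, and bead loading to the glow. Loading could rise while wrongly tethered protein hides its binding face. The cysteine can be freed by reduction, whereas I have no known blockage to remove.

I should vary the reagent, since conversion, selectivity and stability all change with the pairing. Even 2-PCAs can form lasting adducts outside the terminus and lysines, at least in one scaffold, so one azide needn't mean a terminal azide. I'll screen other 2-PCAs, a triazolecarbaldehyde and an oxazoline on both proteins, dialyze for 24 hours, and map sites wherever multiple labels persist. Because lysate is rich in protein, I'll also challenge with 1,000 equivalents of dipeptide, and keep whichever leaves the most correctly placed handle.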